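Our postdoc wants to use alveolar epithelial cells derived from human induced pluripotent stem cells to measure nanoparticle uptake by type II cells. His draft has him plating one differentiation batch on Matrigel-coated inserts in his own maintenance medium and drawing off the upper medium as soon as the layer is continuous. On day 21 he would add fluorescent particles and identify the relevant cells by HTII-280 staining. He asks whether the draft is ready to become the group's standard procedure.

The draft needs one pilot first, because the lifting date could affect how many cells he has to analyze. Primary fetal human alveolar cultures gain HTII-280+ cells after confluence, and gain more when submerged than when exposed to air. Draining them at closure is thus likely to shortchange that population, and they are better kept submerged for 7–14 days before another 7–14 at the interface.

This is known for a single commercial source of roughly 20-week cells in one supplemented medium. He has changed both cells and medium, so he cannot assume that either schedule is best.

He should split one batch into two groups of at least three inserts, lifting one at confluence and the other on day 14. On day 21, he should score HTII-280+ cells both per area and as a fraction of all nuclei.

If neither group has more than a trace, the pilot is uninformative, and the cells, medium and stain need attention. If early lifting gives at least as many, with sufficient type II cells and a good barrier, his draft stands. If late lifting clearly wins, he should write day 14 into the procedure.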